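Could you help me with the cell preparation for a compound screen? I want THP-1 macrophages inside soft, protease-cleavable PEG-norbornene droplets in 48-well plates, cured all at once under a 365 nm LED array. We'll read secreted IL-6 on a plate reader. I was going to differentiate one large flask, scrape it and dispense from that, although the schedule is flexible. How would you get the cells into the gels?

I would dispense monocytes and add PMA after curing. In this kind of gel, THP-1 macrophages harvested from plastic can survive poorly, which could leave little IL-6 to measure. Those differentiated in place stay highly viable for a week.

Mix 5 million cells/mL with eight-arm PEG at 7 mM norbornene groups, 5 mM cleavable linker thiols, 2 mM laminin-derived adhesion peptide and 2 mM LAP. Run the array at 10 mW/cm² for 2 minutes. Add 500 µL of RPMI culture medium with 200 nM PMA per well, omitting PMA from a few. After 72 hours, wash twice and begin treatments. Stain spare wells for viability on days 1, 3 and 7.

To verify differentiation, dissolve four gels in 1 mL of collagenase (300 U/mL, 37°C, up to 30 minutes) and spin at 150 × g for 5 minutes. Run CD11b and CD68 flow cytometry against untreated and flask-differentiated cells.

Labs' experiences differ, so pilot about three droplets each way. If the cells cast as monocytes survive and gain the markers, use that order for the screen.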